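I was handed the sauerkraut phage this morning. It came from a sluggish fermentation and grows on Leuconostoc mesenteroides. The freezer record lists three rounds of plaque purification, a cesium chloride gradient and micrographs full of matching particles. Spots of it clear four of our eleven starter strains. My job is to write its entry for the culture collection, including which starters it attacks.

An entry implies one phage, and nothing in this record counts genomes. Two phages of similar shape and density could share the band, and they can even stay together from plaque to plaque. I don't know how common that is, as the evidence is slight. For now I'll write, "Stock shows one morphotype, clears four starters and may contain several phages."

My priority is sequencing nuclease-treated particles from this tube. I'll assemble all clean reads de novo and go through every viral contig, its coverage and the unmapped reads, counting circular genomes with their own terminase, portal and capsid genes. If one explains essentially all viral reads at depth, I can catalog one phage.

If there are more, I'll need specific primers for each to screen fresh single-plaque lysates. I'll regrow and resequence those with one marker, or list inseparable ones as co-occurring. I'll also look for lysogeny genes and test uninfected Leuconostoc for a prophage.

Either way, the four starters need dilution plating. For a mixture, I'll add genome-specific quantitative PCR to see which member multiplies on each.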